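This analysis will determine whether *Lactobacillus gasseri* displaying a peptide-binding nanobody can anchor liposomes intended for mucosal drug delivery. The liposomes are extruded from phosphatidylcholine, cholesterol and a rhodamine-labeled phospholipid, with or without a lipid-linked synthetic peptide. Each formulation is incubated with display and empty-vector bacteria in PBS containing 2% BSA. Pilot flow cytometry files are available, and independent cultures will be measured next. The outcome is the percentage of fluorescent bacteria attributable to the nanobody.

Counting every fluorescent display cell as a capture event would overstate the nanobody's contribution, because some liposomes may adsorb to any bacterial surface. The usual empty-vector subtraction accounts for this.

Further blocking is warranted when particles bud from mammalian cells. Such particles inherit glycoproteins that probably engage bacterial lectins despite the albumin, and the target-free control can then exaggerate background unless a competing sugar is present. These liposomes are assembled from defined components that include no glycoprotein or glycolipid. That source of binding is absent, so we will retain the standard buffer and analysis.

1. We will match the two formulations by total lipid and confirm that their size and fluorescence are comparable.
2. Each run will include both formulations on both strains, with 3 × 10⁷ washed cells per tube.
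3. We will select the dose from a titration at constant volume, taking the one that best separates capture from the controls. That dose will be fixed before the main runs.
4. All tubes will share the same incubation time, temperature and washes, and will be read promptly with the same instrument settings.
5. We will gate bacteria by scatter and set the positive threshold using cells without liposomes. A tube of liposomes alone will reveal any free particles entering the gate.
6. For each run, capture will equal the percentage of positive display cells minus the percentage of positive empty-vector cells, both measured with peptide-bearing liposomes.
7. We will report all four percentages, together with the mean difference and its confidence interval across independent cultures.
8. We will stain the display tag separately to establish what fraction of cells could capture through the nanobody.

A consistent positive difference, with plain liposomes binding both strains similarly, will be interpreted as specific anchoring.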